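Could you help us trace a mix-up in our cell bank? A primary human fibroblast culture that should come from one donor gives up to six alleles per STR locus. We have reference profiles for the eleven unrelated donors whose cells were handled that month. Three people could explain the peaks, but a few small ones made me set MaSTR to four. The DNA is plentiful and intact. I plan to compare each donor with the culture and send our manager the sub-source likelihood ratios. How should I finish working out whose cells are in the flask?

Send your manager the Overall LR, even if your version labels it "sub-sub-source". The figure MaSTR has called "sub-source" is the Simple LR, and your fourth contributor makes it risky.

The Simple LR multiplies locus results without tracking which mixture component the donor occupies. This probably lets an absent donor collect credit from one component at one locus and another at the next. If the flask holds only three people's cells, the spare component offers many chances to fit. Expect absent donors to score above 1, however good the DNA is.

For N unrelated unknown contributors, the quantity you need is:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

LR(i,l) places the donor in position i at locus l. Any position is allowed, but it must hold across the profile, so absent donors generally stay below or near 1.

1. Confirm both definitions in your version's documentation, and head your results column "Overall LR".
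2. Mix known donors' DNA and analyse it at the true count, one fewer and one more. Record both LRs for included and omitted donors. The evidence for this inflation is limited, so you need to see its size with your own kit.
3. Test many simulated non-contributors under each model. At most about 1/x should reach an LR of x. Investigate values consistently above 1.
4. Run the culture at three and four contributors, and flag any donor whose conclusion changes. Too few contributors can exclude a real minor donor, while too many can move that donor's Overall LR a hundredfold either way, occasionally more. A steady result for the dominant donor does not settle the count.
5. Repeat the runs, expecting agreement within about tenfold. Reamplify if a donor appears only at trace level, because dropout can change an LR by many orders of magnitude.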